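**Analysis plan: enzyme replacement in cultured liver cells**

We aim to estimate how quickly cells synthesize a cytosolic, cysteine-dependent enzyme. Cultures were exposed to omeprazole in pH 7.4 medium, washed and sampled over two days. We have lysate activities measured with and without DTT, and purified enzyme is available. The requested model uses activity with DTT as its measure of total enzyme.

Before fitting, we will verify that DTT reactivates modified enzyme. Without acid activation, omeprazole can block cysteines through a reduction-resistant bond, tentatively assigned to benzimidazole C2. Such enzyme would go uncounted, biasing the synthesis estimate.

Because this behavior is sparsely documented, we will partly inactivate purified enzyme at pH 7.4, then apply 5 mM DTT for 15 minutes. We will compare activity and thiols per monomer in desalted samples taken before and after. Unchanged values indicate quenching only. Unless recovery is essentially complete, we will measure total enzyme by quantitative immunoblot.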